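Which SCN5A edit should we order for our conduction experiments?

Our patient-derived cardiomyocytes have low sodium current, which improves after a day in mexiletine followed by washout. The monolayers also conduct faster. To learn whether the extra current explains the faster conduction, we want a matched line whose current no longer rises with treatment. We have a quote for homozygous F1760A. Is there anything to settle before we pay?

Best answer: Change your leading candidate to Y1767A. F1760A weakens acute block, but prolonged mexiletine still increases its current. Your supposedly unresponsive monolayers could speed up, and you might wrongly credit another target. Y1767A is the substitution expected to remove the increase.

Validate it with plasmids before editing. Express wild type and Y1767A, adding F1760A if affordable. Give half of each transfection 100 µM mexiletine and half vehicle for 24 hours. After washout, measure peak current density in roughly 15 mM external sodium from about −140 mV, verifying full availability. Compute drug/vehicle ratios and test the construct-by-treatment interaction, nesting cells within transfections. Order the edit if wild type responds and Y1767A stays convincingly near one.

Repeat that check in the edited cardiomyocytes beside the parental line, and compare baseline current, gating and conduction. The evidence for this residue covers little of the dose range and includes no direct binding measurement, and the mutation could affect folding or gating. Only after those checks can a lost conduction benefit be reasonably linked to the missing current increase.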